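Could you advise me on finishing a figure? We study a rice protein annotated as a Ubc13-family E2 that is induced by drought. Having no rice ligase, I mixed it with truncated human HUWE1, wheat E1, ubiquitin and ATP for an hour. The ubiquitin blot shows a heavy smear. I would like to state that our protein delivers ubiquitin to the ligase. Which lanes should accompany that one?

Most people would first omit the E2. However, limited evidence shows that truncated HUWE1 can make smears with an unchargeable variant while that lane stays clean.

Instead, incubate your E2 with E1, ubiquitin and Mg-ATP, without ligase or variant partner. Look on a nonreducing gel for a band 8.5 kDa higher that reduction abolishes. Next, run ligase reactions with matched wild type and folded catalytic Cys-to-Ala mutant, each with and without the partner. Transfer requires both charging and cysteine-dependent products; a mutant smear leaves it unresolved. Before concluding inactivity, check for monoubiquitination and free chains.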